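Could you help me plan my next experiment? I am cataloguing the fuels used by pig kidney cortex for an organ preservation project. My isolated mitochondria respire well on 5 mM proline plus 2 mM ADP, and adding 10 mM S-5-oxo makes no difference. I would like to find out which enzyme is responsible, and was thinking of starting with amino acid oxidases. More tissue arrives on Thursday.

Your only evidence against proline dehydrogenase (ProDH) is that S-5-oxo failed in kidney. In mice, that dose inhibits liver mitochondria yet leaves kidney respiration almost untouched, while tetrahydro-2-furoic acid (THFA) inhibits both. This knowledge rests on one laboratory's work and needs validating in pigs, but I would postpone the oxidase search.

1. On Thursday, test THFA at 2, 5 and 10 mM. This is the decisive step. Keep proline at 5 mM, since it competes with the inhibitor, and leave out glutamate, malate and succinate.
2. Check your S-5-oxo stock on mouse liver mitochondria.
3. Assay the enzyme with vehicle or equal doses of each inhibitor. Incubate 0.25 mg mitochondria, 10 µg alamethicin, 1 µM cytochrome c and 10 mM proline in 50 mM phosphate, pH 7.4, for 30 minutes at 25 °C. Add half a volume of 10% trichloroacetic acid and a tenth volume of fresh 0.1 M 2-aminobenzaldehyde in 40% ethanol. Read at 440 nm after 30 minutes against a proline-free blank.

If THFA lowers both oxygen uptake and color formation, credit ProDH regardless of the S-5-oxo result.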